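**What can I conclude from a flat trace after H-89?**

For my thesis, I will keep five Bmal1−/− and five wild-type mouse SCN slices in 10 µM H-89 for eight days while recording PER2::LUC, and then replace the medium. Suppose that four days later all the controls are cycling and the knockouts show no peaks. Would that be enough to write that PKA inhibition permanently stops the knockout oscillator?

It is tempting to take the recovered controls as proof that you have washed and waited enough, but they don't show that. Following chronic H-89, wild-type slices recover at once, whereas Bmal1−/− slices usually stay quiet until a second washout. The support is qualitative, with no recovery rates measured, but do the extra wash. On day four, lift the flat knockouts into new dishes of fresh, drug-free medium. Try another week of recording, and count repeated peaks as recovery even if they are irregular. Write your conclusion from those later traces.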